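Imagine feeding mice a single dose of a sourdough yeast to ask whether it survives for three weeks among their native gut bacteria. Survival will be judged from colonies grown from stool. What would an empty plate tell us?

Assuming uniform mixing, expected colonies equal CFU/g multiplied by grams plated. Spreading a tenth of a homogenized 50 mg pellet delivers 0.005 g, so 1,000 CFU/g gives five colonies. Dilute tenfold, and carriers will often look negative.

*Candida glabrata* can persist that sparsely in the cecum for three weeks without antibiotics, though some labs see clearance instead. For sourdough yeast, that is a reason to check. Run a small plain-water trial with a verified live dose, plate undiluted through day 21, and only then read repeated blanks as clearance.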